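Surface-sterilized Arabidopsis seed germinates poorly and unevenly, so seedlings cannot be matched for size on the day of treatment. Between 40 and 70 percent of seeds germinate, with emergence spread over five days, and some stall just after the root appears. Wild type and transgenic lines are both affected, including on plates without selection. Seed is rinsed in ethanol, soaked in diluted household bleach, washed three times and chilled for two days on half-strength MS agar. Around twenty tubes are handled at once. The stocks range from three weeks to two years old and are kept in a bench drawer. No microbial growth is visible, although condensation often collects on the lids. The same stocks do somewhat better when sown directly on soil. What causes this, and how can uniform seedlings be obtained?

The likeliest cause is bleach injury, made worse by uneven seed quality. With twenty tubes, the first can soak much longer than the last, and three washes may leave enough hypochlorite to stall emerging roots. Better germination on soil fits this, but the modest improvement suggests the stocks also contribute. Three-week-old seed can still be dormant, while two years in a drawer reduces vigour.

Handle four to six tubes at a time. Give them one minute in 70% ethanol, then five to seven minutes in about 1% sodium hypochlorite with 0.05% Tween 20, calculating from the label because household bleach varies. Wash five times in sterile water, making the first change immediately. Stratify for three to four days at 4°C in darkness.

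Use half-strength MS at pH 5.7 with 0.8% agar, or 1% for vertical plates. Dry the plates in the hood for 20 to 30 minutes, seal with micropore tape and grow at 22°C. Lid condensation usually means the shelf is warming them from below, so raise them on a rack.

To separate the causes, sow about 50 seeds each from a fresh, a middle-aged and an old stock after the current treatment, the gentler one and no treatment. Put untreated seed on wet filter paper too, and score after three days in the light. Failure only after sterilization indicates injury, while untreated seed doing worse on agar than paper implicates the medium. Fresh seed failing everywhere suggests dormancy, which a week of chilling usually overcomes. Old seed failing everywhere needs replacing.

For a lasting fix, grow all lines together, after-ripen the harvest for four to eight weeks, and store it sealed over silica gel at 4°C. Expect over 90% germination. Until then, sow three times what you need, mark seeds that germinate within the same 12 hours, and transfer matched seedlings to fresh plates at least a day before treatment.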